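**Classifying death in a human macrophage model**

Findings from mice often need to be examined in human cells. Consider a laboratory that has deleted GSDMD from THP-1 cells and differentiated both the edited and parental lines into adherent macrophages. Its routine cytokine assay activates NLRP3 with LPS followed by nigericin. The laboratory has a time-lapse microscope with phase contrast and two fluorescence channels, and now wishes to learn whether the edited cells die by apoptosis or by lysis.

When shape is the readout, the choice of trigger can decide the answer. In GSDMD-deficient mouse macrophages, nigericin can produce a swollen, necrotic appearance despite strong apoptotic caspase cleavage, probably because the ionophore disturbs osmotic balance. ATP allows such cells to shrink and form apoptotic bodies, making it the better starting choice. The evidence is limited and reports from different laboratories are mixed, so a human line requires its own check.

1. Run a pilot with 5 mM ATP and the usual nigericin dose. Confirm that ATP activates NLRP3 in the parental line, and compare the edited cells' shapes with blots for cleaved caspase-3 and caspase-8.
2. Prime both lines, starting from the mouse conditions of 100 ng/mL LPS for three hours. Include wells that will receive ATP with an NLRP3 inhibitor.
3. Two hours before stimulation, add a fluorogenic caspase-3/7 (DEVD) substrate and 0.1 µg/mL propidium iodide (PI).
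4. Record a baseline, add 5 mM ATP, and image at once and every few minutes. Continue some wells beyond two hours to capture secondary necrosis.
5. Subtract each cell's DEVD onset time from its PI onset time. The spread of these lags in pyroptotic parental cells defines simultaneous onset.
6. Assign apoptosis to cells that shrink and fragment with a clearly positive lag, regardless of later lysis. Assign primary lysis to cells that swell with simultaneous signals. List conflicting cells as ambiguous, and do not score transient ATP-induced blebbing as death.
7. Check the assignments against population curves, dividing positive counts by the count in a detergent-permeabilized well of the same line and density.

Timing is essential because pyroptotic macrophages also cleave DEVD substrates, so a positive cell could belong to either class. Slow substrate entry can also make activation appear late in intact cells. Where doubt remains, annexin V staining without PI uptake provides further evidence of apoptosis.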